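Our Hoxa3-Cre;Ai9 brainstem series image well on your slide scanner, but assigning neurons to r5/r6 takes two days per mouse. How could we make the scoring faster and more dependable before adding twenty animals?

I'd automate cell detection and tdTomato scoring in QuPath, register sections with ABBA, and review only the doubtful cells by hand. Let the reporter define lineage and the atlas define location, because neurons migrate and drawing rhombomere borders on mature sections is slow and subjective.

1. Confirm what your driver labels before adding animals. The usual Hoxa3-Cre transgene misses caudal r6, so score positives as "r5 or rostral r6 lineage" and leave caudal r6 open for negatives, especially in the caudal medulla. If you need all of r6, use MafB-Cre, allowing for labeling of microglia and neurons that express MafB later. A Hoxa3 knock-in also labels more caudal tissue. Check both boundaries in a few E10.5 embryos against Egr2 lineage labeling or morphology rostrally and Hoxb4 caudally, since the exact edge can vary with reporter and background, and incomplete coverage would bias every animal.
2. Standardize the input. Take every third or fourth 30 to 40 µm section from a random start, and scan at 20x with fixed, unsaturated exposures.
3. Detect neurons in an independent channel with Cellpose or StarDist, since Ai9 also fills glia and axons. NeuN works broadly but misses some populations, so use ChAT, Phox2b or your tracer where more appropriate.
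4. Measure tdTomato in the nucleus or central soma relative to local background, which limits false positives from bright neuropil. Train a classifier on a few hundred cells from several mice, with positive, negative and uncertain classes.
5. Register to the Allen atlas and check small medullary nuclei by eye, as their alignment is often imperfect.
6. Validate against two or three hand-scored mice that were not used for training. Aim for about 90 to 95% agreement within each region, and have a second person score a subset blind.
7. Freeze the settings, run the batch overnight, and report the labeled fraction per region, with the mouse as the replicate.

Setup may take a week, after which a few hours per mouse is a reasonable target. If dense neuropil defeats the classifier, count systematically sampled confocal fields or use the optical fractionator. If the twenty animals are not yet bred, a nuclear reporter such as Ai75 would make scoring much easier, though you lose the axons and should compare its recombination pattern with Ai9.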